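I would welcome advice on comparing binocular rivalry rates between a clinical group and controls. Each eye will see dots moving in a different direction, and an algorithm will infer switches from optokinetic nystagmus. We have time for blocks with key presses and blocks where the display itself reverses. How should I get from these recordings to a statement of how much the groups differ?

Make agreement within each group your first result. In young adults, at least one such algorithm inflates low rates and deflates high ones while still correlating strongly with reference counts. Your algorithm and patients need their own check.

1. Record eye movements in both block types, covering slow and fast rates in each group. Count reference switches only between different exclusive percepts, timed midway through any mixture.
2. Plot algorithm rates against each reference with the identity line. Compression lifts the slow end above it and drops the fast end below.
3. Match events using your observed lags, allowing for coincidences. Compare hits, false detections, blinks and tracking loss between groups.

Publish raw rates, since a fitted correction may not recover true ones. Points along identity show no sign of this bias. If the groups share a flattened line, in slope and offset, against each reference, describe their difference as probably underestimated. Flattening against presses alone could be reporting noise. If errors differ or remain unknown, the difference could be wrong either way, so confirm it with another measure.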